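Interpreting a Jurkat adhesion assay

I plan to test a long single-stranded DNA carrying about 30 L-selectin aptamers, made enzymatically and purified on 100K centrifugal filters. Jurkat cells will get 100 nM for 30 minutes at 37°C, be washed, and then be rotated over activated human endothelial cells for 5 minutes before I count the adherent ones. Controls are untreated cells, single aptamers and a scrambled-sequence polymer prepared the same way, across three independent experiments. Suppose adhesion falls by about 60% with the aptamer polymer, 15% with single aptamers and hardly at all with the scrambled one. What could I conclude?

Your scrambled polymer handles the main worry, which is that a long polyanion, or enzyme and other material retained by the filter, could reduce adhesion by itself. Any such effect would have to be large to explain a 60% fall, yet the identically prepared control does almost nothing.

The comparison with single aptamers needs a little thought about dose. If 100 nM refers to whole strands, the polymer supplies about 3 µM of aptamer units. However, you wash before the assay, so staying bound matters greatly, and monomers can dissociate within minutes while a multiply attached polymer stays put. Dose is therefore unlikely to explain the whole gap, although a 3 µM monomer arm would let you quantify the benefit of linking them. Clustering could also trigger some L-selectin shedding at 37°C, but that would still be an effect through the intended target.

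You could conclude that the polymer inhibits Jurkat adhesion to activated endothelium in a sequence-dependent way and outperforms single aptamers under these conditions, consistent with multivalent engagement of L-selectin. The remaining 40% is unsurprising, since these cells also adhere through integrins such as VLA-4. The result wouldn't distinguish physical blockade from receptor loss, but your conclusion doesn't depend on that.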